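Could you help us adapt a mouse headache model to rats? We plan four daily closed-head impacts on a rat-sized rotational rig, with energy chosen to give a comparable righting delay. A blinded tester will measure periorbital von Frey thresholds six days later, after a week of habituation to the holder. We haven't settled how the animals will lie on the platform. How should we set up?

Restraint stress is the usual concern with facial testing, but your habituation addresses it.

My concern is that you're calibrating on one response and hoping for another. A blow can disturb the whole animal without measurably sensitizing a particular sensory pathway, and where it lands may decide the difference. With position left open, you could match righting, underestimate allodynia and dismiss rats as unsuitable.

In mice, repeated hits over bregma lower periorbital thresholds, whereas equal hits about 5 mm forward leave them near sham, with much the same righting delay. The evidence is limited, and that distance can't be assumed for rats. Start over bregma, fix the head by external landmarks, and ink the piston to verify contact. Pilot sham, bregma and one forward site, keeping impact energy equal. Estimate the difference between sites with a confidence interval, and choose your position by the thresholds it produces.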